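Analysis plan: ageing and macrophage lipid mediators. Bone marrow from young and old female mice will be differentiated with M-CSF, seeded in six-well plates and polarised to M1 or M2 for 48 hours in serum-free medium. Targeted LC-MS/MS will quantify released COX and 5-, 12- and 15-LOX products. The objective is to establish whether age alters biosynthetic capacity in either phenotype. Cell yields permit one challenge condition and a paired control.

Cells will be challenged with 1% v/v sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours at 37 °C. Conventional A23187 treatment (2.5 µM, 15 minutes) can elicit much less product from this cell type, which would understate capacity and conceal age effects among scarce mediators.

Each well will receive 15 µL from one shared batch in 1.5 mL PBS with 1 mM calcium chloride. Paired controls will receive uninoculated broth. Supernatants will be collected into 3 mL ice-cold methanol containing deuterated standards, stored at −20 °C for more than 2 hours, centrifuged, acidified and C18-extracted.

Induction will be calculated for each product class as stimulated amount per milligram of protein divided by control amount per milligram. Ages will be compared within phenotype.

Because support for this stimulus is limited and varies between laboratories, induction, viability and a cell-free stimulus blank will be reviewed on the first preparation. Weak responses or cell loss will prompt titration of concentration and exposure. Conclusions will exclude platelet-activating factor, which may respond to neither stimulus.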